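How much can get through a pathway that has been shut? In isolated mouse retina, a standard drug mixture is supposed to stop signals from rods and cones. Some output neurons nevertheless still fire when the light goes out, probably because one receptor type is incompletely blocked. The response is easily credited to another light-sensing route.

In cultured cells, pore mutations in ORAI channels can flatten a standard measurement of calcium entry, yet the cells continue to produce calcium spikes. An influx too small to detect probably sustains them. The spikes appear independent of the channels, although deleting all three channel types soon stops them.

In both cases, a presumed silence causes the remaining signal to be assigned to the wrong source.

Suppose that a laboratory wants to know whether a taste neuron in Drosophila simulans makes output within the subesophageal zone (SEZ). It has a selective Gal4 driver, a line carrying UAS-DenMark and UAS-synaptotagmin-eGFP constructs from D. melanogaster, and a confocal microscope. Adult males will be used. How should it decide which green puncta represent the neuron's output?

The absence of Gal4 stands where the drugs and pore mutations stood: it is trusted to keep all other cells quiet. If they make some marker anyway, their puncta will be assigned to the taste neuron. The resemblance is logical rather than molecular, and there is no stronger blocker to add, so the remainder must be measured.

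In D. melanogaster, a stock carrying these markers can stain the SEZ green aberrantly with unrelated drivers, probably through Gal4-independent expression. That evidence is thin, and another species or insertion may behave differently. The laboratory should therefore cross its own reporter line to D. simulans without Gal4, staining and imaging the progeny exactly like the experimental flies. A blank SEZ removes the concern. Otherwise, output should be claimed only where puncta clearly exceed the controls and follow membrane-labeled branches in single optical sections.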